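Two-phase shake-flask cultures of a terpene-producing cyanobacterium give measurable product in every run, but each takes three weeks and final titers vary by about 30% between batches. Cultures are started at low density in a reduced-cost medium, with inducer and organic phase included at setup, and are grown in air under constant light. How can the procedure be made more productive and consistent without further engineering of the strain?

The best first change is to separate growth from production: start denser, and add inducer and overlay only once the culture is established. Dilute cells facing light, solvent and production stress together tend to lag unpredictably, which costs both time and reproducibility.

- Standardize the seed. Use exponential precultures of fixed age, recently revived from frozen stock and adapted to the production medium, and inoculate at OD730 0.3 to 0.5.
- Induce by density. Add inducer and 5 to 10% overlay at about OD730 0.8 to 1.
- Supply carbon, since air soon limits growth. Use 1 to 2% CO2 with buffering near pH 8. Failing that, feed 10 to 20 mM bicarbonate and monitor pH.
- Raise light with density, from about 50 to 150 µmol photons/m²/s as the strain tolerates, and rotate flask positions.
- Control handling. Use one medium lot, fill flasks to one fifth, correct evaporation by weight, and include a GC internal standard.

First compare the current procedure against a denser, later-induced culture with and without CO2, in triplicate. Include a standard BG-11 control to reveal whether the cheaper medium needs extra nitrogen, phosphate or iron. Run dilute cultures in both media with and without overlay, since dodecane that is nearly harmless on nitrate can inhibit them on urea. If growth is unaffected, the overlay can go on at setup. Sample every two or three days and harvest when titer divided by elapsed time peaks. If output remains inadequate, move to a short-light-path, CO2-fed vessel with enriched medium.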